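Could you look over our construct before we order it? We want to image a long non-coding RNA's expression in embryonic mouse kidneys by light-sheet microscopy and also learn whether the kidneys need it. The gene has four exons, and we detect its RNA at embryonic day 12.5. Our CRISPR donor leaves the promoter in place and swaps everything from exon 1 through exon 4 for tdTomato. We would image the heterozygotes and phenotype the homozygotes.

I would order two donors, because your aims may compete. A retained promoter does not guarantee a working reporter. At Hotair, near-complete replacement with lacZ from exon 1 gives the mutant phenotype but fails to report, while replacement from exon 2 reports correctly. That is only one locus, and the mechanism is unproven, but a fluorescent protein would not restore any regulatory or splicing elements you removed.

1. Keep your present design as the surer null.
2. For imaging, preserve exon 1 and intron 1 and replace from exon 2 onward. Give tdTomato its own start codon and Kozak consensus.
3. Before booking long microscope sessions, examine about five heterozygotes per allele at day 12.5, beside wild-type littermates and a proven tdTomato line. Allow for finding no specific fluorescence.
4. Compare the images with in situ hybridization on wild-type kidneys of the same age. If the RNA is present and the positive control glows, dark heterozygotes point to the allele.
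5. Compare homozygous phenotypes between the lines, since the RNA retained in the imaging allele might still function.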